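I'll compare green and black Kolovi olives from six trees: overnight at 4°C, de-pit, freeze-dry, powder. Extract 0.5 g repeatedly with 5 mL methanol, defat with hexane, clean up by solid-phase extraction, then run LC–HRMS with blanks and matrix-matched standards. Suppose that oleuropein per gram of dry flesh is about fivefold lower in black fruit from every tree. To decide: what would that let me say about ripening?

An oleuropein molecule spends the night at 4°C inside a living, intact fruit, largely separated from the enzymes that destroy it. Metabolism is slow, and one night is short beside weeks of ripening, so little should change.

Its situation changes at de-pitting, when torn cells let it meet β-glucosidase and oxidases. Losses can begin within minutes, and softer black fruit may suffer more damage. To create your whole difference, however, black flesh would have to lose 80% even if green lost nothing. With clean cutting and prompt freezing, damage stays mostly near the cut surfaces, and green fruit has plenty of β-glucosidase too. That makes such a lopsided loss unlikely unless the flesh is crushed and left standing or allowed to thaw, so freeze it as you pit it.

During freeze-drying, the molecule sits first in frozen tissue and then with too little water for much enzyme activity. It is not volatile. Some could degrade or become harder to extract, lowering the absolute values, but shared losses cancel in the comparison. Recovery would need to differ fivefold between colours, which is implausible after powdering and repeated methanol extraction. Oleuropein is also too polar to follow the oil into hexane appreciably.

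Finally, the molecule is surrounded by more oil in ripe fruit, which dilutes it per gram of dry flesh. As a rough illustration, oil rising from 40% to 55% of dry mass would give a 1.3-fold fall, well short of fivefold.

You could therefore say that ripening from green to black is accompanied by an approximately 80% fall in extractable oleuropein per gram of dry flesh, consistently across these six Kolovi trees. That fits the established decline during olive maturation. Net metabolic conversion is the likeliest main cause, although these concentrations alone do not identify the pathway or the amount lost per fruit.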